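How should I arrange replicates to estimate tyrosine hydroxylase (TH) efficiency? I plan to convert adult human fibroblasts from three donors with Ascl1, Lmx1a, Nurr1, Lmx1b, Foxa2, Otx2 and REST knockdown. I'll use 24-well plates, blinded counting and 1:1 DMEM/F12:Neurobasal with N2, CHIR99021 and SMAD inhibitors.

**Best answer:** Replication can't rescue a customary additive mix that doesn't suit the cells, since every repeat will underrate them. Mutant Pseudomonas can likewise seem unprotected by indole against an antibiotic simply because the dose was chosen for the wild type.

That trap needs a mismatch between cells and recipe. Human glial progenitors have one: they give far more TH-positive neurons in B27/Neurobasal without the small molecules than in the standard NDiff227 cocktail.

You, however, are starting from adult fibroblasts, which prefer your base and benefit from CHIR99021. Keep the medium as written. Run, say, three independent conversions per donor, average the wells within each conversion, and report each donor's mean, treating donors as your biological replicates.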